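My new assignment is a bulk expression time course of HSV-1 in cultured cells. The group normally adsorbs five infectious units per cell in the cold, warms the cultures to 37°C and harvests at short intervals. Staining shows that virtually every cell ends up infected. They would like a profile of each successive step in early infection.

Infecting every cell does not make them start together. Even simultaneous nuclear entry leaves expression staggered, apparently through events inside the nucleus, so my harvests would mix stages. Above all, I should warm the cold-bound cells rapidly to 39°C and keep them there, which narrows onset. I will also raise the multiplicity to about 20, bringing the median cell closer to the earliest. Mocks get identical heat and timing. Since the evidence rests mostly on a heat-responsive reporter in Vero cells, I will check a native gene's onset at both temperatures.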